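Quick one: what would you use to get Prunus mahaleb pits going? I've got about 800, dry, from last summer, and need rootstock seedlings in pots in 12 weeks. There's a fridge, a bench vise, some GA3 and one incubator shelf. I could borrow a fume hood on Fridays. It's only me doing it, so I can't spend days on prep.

I'd crack the pits, soak the kernels in GA3 and chill them briefly, since normal stratification would take your whole 12 weeks.

Soak the pits in water for a day or two, then crack them along the seam in the vise, with a spacer between the jaws to prevent crushing. Allow most of a day. Discard shriveled kernels and soak the rest overnight in 1,000 ppm GA3 (500 mg dissolved in a few milliliters of alcohol, made up to 500 mL with water). You won't need acid or the hood.

Bag them in barely damp vermiculite at about 4 °C for four weeks, but put 25 straight into the incubator at 20 °C, alongside 25 with their brown skins peeled off. If the unpeeled ones germinate well within two weeks, sow everything then. If only the peeled ones do, peel the batch before sowing, which is fiddly but removes much of the remaining dormancy. If neither does but the kernels stay firm, extend chilling to six weeks.

Sow 1 cm deep, directly into pots, at 15 to 20 °C in good light, since heat can bring dormancy back. Expect some losses and small plants at week 12. Underchilled seedlings may stall as rosettes, which long days and a 100 ppm GA3 spray usually get moving.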